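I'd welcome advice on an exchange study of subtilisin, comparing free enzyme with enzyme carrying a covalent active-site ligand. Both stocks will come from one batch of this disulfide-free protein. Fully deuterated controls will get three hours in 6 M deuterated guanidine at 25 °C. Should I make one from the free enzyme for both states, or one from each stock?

People often worry that disulfides will prevent full unfolding, but you have none.

My concern is the long wait in a reagent presumed to stop everything, because leftover activity keeps consuming whatever is available. Even sediment treated with mercuric chloride sometimes continues respiring its substrate in storage, for reasons unknown.

Your free protease could similarly outlast the guanidine and consume itself. Prolyl oligopeptidase can, despite normally cutting only short peptides. I therefore suspect, without knowing, that a lone control would lack peptides you need to correct.

Make both. Saturate the ligand-treated stock while it is folded, and confirm inactivity before adding guanidine. Compare each control with the undeuterated reference. Losses that span subtilisin's preferred sites and are rescued by ligand would indicate self-cleavage, so use the inhibited values there. Use the free control for the catalytic peptide, if it survives, since the attached ligand can hide it.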